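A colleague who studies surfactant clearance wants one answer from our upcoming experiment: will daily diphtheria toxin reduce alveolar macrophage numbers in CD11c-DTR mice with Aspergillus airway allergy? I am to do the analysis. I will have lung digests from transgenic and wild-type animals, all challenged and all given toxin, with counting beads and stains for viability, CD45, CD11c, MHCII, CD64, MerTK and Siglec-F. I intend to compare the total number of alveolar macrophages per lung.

The cells being counted are alveolar macrophages, which are MerTK+ and Siglec-F+ and are gated apart from dendritic cells (DCs). That determines whether I can trust a total.

Totals do mislead in these mice when the question concerns DCs. During repeated toxin treatment in fungal allergy, CD64+ inflammatory DCs increase as conventional DCs decrease, and because they share the MHCII+CD11c+ gate, its count does not fall. For that question I would need to resolve XCR1+, Mgl2+ and CD64+ subsets. But the rising DCs lie outside a properly drawn alveolar macrophage gate and cannot make up its losses. Alveolar macrophage numbers fall when the toxin works, so my planned comparison is sound and the panel is sufficient.

I will begin with live, single CD45+ cells and select macrophages as MerTK+CD64+. Within those, I will take the Siglec-F-high CD11c+ cells as alveolar. Using the markers together matters in an allergic lung, since eosinophils also carry Siglec-F and inflammatory DCs also carry CD64.

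I will keep the Siglec-F-negative interstitial macrophages out of the count. They are expected to persist, and my colleague has not asked about them.

Next I will convert events into cells per lung. That means dividing macrophage events by bead events, multiplying by the number of beads added, and dividing by the fraction of the lung that went into the tube.

Then I will plot one value per mouse and compare the genotypes. Both will have had fungus and toxin, so the wild types supply the right baseline.

If the macrophages persist in the transgenic animals, I will check the toxin, the injection records and the genotyping. If their total is lower, I will report that treatment reduced alveolar macrophages. I am going ahead with the simple count and ordering no extra antibodies.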